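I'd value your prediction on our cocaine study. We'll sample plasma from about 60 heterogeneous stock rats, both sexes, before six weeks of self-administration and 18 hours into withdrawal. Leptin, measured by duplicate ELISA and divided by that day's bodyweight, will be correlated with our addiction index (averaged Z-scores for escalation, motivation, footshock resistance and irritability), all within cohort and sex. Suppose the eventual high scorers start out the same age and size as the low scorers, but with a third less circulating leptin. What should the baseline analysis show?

Let's start with what goes on each axis. We have baseline leptin divided by baseline weight on one, and the later addiction index on the other. Our future high scorers have two thirds of the leptin and the same weight, so their ratio is also about two thirds of the low scorers' ratio.

Now suppose we got the wrong answer despite tight duplicates and good standard curves. Working backwards, we reach the division by bodyweight, which no ELISA control checks. If weight tracked the index, the denominator could create or cancel a correlation. To erase this difference, though, the high scorers would have to be a third lighter, and we've specified that they're the same size. Sex and cohort are the obvious sources of large weight differences, and we're analysing within both. The remaining weight variation, roughly 10%, is small beside the usual spread in leptin, and since heavier rats tend to have more leptin, dividing may even remove some scatter. Cocaine-related weight loss can't affect a sample taken beforehand.

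One step further back is the blood draw, since duplicates can't see variation from feeding or time of day. To mislead us systematically, sampling conditions would have to line up with behaviour that hasn't yet been measured. With a consistent bleeding schedule, that is unlikely, and we'd expect only some extra noise.

So we should see a negative correlation, with lower baseline leptin per gram predicting a higher addiction index and high scorers averaging about a third below low scorers. If leptin varies by roughly 35–50% among otherwise comparable rats, a rough estimate is r of −0.3 to −0.5. Pooling the within-sex, within-cohort values from 60 rats, we need a magnitude of about 0.26 for significance, so we'll probably detect it overall, though perhaps not in each subgroup. Unnormalised leptin should tell the same story.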